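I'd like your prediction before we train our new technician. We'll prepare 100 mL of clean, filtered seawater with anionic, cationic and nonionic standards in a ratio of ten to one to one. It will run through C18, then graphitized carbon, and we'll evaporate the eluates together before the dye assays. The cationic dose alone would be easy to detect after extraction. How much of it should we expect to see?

Your expectation rests on how the target behaves alone, but it will be measured in company. Substances recovered with a target can block the reaction that reports it. Parasite DNA in cat faeces, for example, can go undetected because PCR inhibitors come through the extraction too.

Your anionic standard is the blocker, probably by pairing with the cationic so that the dye can't bind. A fivefold excess can erase the signal, so with tenfold expect little or none, and your technician may be blamed for losing it. Cationics can also make nonionics read too high.

Evaporate the eluates in different vials. That keeps most of the anionic, from C18, away from the cationic recovered on carbon. Dissolve each residue in about 4 mL of water, assay both for all three classes, and sum the amounts at the end. Even then, cationic recovery on carbon may be under half, so measure your own, and spike each extract to help distinguish lingering masking from extraction losses.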